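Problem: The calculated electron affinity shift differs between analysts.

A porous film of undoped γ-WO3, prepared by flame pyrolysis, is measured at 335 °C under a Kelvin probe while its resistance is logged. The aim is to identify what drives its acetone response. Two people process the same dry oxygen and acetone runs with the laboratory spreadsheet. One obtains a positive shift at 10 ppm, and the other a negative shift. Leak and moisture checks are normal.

Likely cause: The analysts fitted different portions of the oxygen data. On this oxide, resistance need not vary monotonically with work function in dry O2/N2, so different portions yield different supposed band-bending slopes. Dipoles from molecular oxygen are a possible explanation, with little direct evidence.

Check: Verify the rig with SnO2. Then display the film's R and φ individually against oxygen concentration, including the return sweep. Keep the calibration only if both increase reversibly and ln R against φ is straight.

Remedy: If the check fails, withdraw both answers and present the oxygen points without a regression. Use an acetone series in dry air at fixed oxygen, spanning sub-ppm levels to tens of ppm. It can remain log-linear, in which case its slope describes transduction better. Fit ln(R/R_air) = Δφ/(mkT), where kT is about 52 meV. A result near m = 1 agrees with depletion control but can conceal proportional dipole changes.

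Reporting: A single value of Δχ = Δφ − m_ref·kT·ln(R/R_air) requires an independently validated m_ref and an unchanged bulk. Otherwise, quote the spread over plausible slopes.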